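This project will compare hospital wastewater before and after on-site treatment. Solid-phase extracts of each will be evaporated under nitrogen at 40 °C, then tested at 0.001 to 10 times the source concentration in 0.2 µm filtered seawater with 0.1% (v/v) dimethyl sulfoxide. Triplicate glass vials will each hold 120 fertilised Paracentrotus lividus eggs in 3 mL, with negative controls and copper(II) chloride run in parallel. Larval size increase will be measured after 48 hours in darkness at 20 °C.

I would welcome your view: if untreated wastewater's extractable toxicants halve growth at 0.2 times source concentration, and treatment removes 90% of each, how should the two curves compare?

Following the toxicants from water to embryo, very polar compounds can pass through the cartridge, volatile ones can leave under nitrogen, and hydrophobic ones can stay on the glass. Your premise concerns extractable compounds, though, and proportional losses shared by both samples cancel. Dirtier untreated water could overload the sorbent, but its recovery would have to halve to shrink a tenfold difference to fivefold, which is unlikely with sensible loading.

The DMSO reaches the embryos too and could in principle stunt them. However, 0.1% is normally well tolerated, and it is constant across doses and samples, so it would not create a dose response. Include it in your negative controls.

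Because every toxicant falls by the same proportion, treated extract at ten times the dose delivers the same mixture as untreated extract. You should see curves of the same shape on a logarithmic concentration axis, with the treated curve shifted tenfold to the right. Growth should be halved at about 2 times source concentration instead of 0.2, a fall from 5 to 0.5 toxic units. Both midpoints lie within your range, and treated extract at 10 times should match untreated extract at source concentration.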